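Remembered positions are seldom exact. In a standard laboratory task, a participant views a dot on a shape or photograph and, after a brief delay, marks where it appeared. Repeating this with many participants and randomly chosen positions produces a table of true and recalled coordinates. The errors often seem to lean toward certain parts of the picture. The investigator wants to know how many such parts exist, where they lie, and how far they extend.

Measure the entire density by making each response the next person's stimulus. Single reproductions carry little signal, whereas chains accumulate shared biases. Fitting a few prototypes fixes the count in advance and collapses extended or adjacent regions into points. It can therefore miss regions as well as misplace them, and relocating four prototypes from quadrant centers to corners does nothing to test their number.

1. Seed about 500 chains at uniformly random positions.
2. Display the image and dot for one second, wait one second, and collect the response with the image randomly displaced.
3. Hand each response to a participant new to that chain, for about 20 iterations. Extend the chains if the distribution is still changing.
4. Smooth the endpoints with Gaussian kernels about 0.025 of image size wide for shapes or 0.04 for scenes, guided by within-chain standard deviations. For finer detail, average one Gaussian per chain, using its mean and its covariance plus λ²I, where I is the identity matrix and λ is 0.015 to 0.02.
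5. Describe each region's position, strength and elongation, expecting graded concentrations toward edges and vertices. Retain peaks that persist in both halves of the chains and across kernel widths.
6. Insert random filler trials to check for carryover, which would show as a changed map. Run chains within individuals to check that biases are shared.
7. Test whether neighboring errors point the same way more often than chance, because unbiased responses also collect where noise is low. Measure precision separately with same-or-shifted judgments on a grid.

State the smoothing and viewing conditions beside any count. Exposures of a few tenths of a second can simplify the map, and noise or low contrast can alter it. The result describes a group remembering single dots in static images over seconds. Evidence that it is more reliable than prototype fitting is thin, so compare split-half agreement using equal amounts of data.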